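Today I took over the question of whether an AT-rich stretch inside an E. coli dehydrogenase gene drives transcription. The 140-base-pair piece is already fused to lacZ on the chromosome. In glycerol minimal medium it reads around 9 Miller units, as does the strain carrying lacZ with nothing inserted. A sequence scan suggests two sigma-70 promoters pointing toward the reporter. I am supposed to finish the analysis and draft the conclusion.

My priority is a version of this piece with both −10 elements disabled, since that will define its zero. The existing control tells me only what lacZ does without an insert. If these 140 base pairs dampen incoming transcription while supplying a little of their own, I could get the same 9 units forever.

I will map the starts if possible, check the opposite strand, and change each candidate's −11 A to T without touching junctions or regulator sites. I want both single mutants too, but neither can be the baseline, because silencing one promoter may free its neighbor.

All five strains will go into the same glycerol medium on the same days. I will subtract the double mutant's mean from the intact mean. With independent cultures, the error is the square root of their summed squared standard errors.

A repeatable decrease means the piece is active, and I would then look for an in vitro transcript that the mutations abolish. No decrease means nothing was detected from these two elements in this medium. For now, my draft says "weak activity unresolved."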